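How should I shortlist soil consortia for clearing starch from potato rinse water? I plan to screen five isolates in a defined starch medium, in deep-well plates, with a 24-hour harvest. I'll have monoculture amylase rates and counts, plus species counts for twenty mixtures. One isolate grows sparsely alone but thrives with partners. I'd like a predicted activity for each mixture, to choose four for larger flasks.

Your ranking depends on converting head counts into output, including for a member whose numbers change enormously. Production often stops rising once a population is large enough. A sparse population can thus look very productive per individual, yet fall far short of that promise when multiplied.

Secreted amylase can saturate in this way. If you multiply your poor grower's solo activity per cell by its large count in company, mixtures containing it may shoot to the top of the list. Meanwhile, strong producers that lose cells but remain saturated will be undervalued. You could scale up the wrong four, then blame their performance on antagonism.

Give every isolate its own activity-versus-density curve. Grow each alone to final densities covering its solo and mixture counts, with the same starch and harvest time. To boost the poor grower, add graded doses of partners' spent medium, starting around 1:40 to 1:10. Ultrafilter it first (30 kDa suits amylases above 50 kDa), verify that the filtrate is inactive, and check that different donors give one curve.

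Compare saturating and proportional fits, confirm that supernatant rates add, and sum the fitted activities at each mixture's counts. These curves show what population changes contribute, but they can still overrate mixtures with a rescued strain, and may predict no better than simply adding the monoculture rates. Rank by that plain sum too, and assay directly any contenders on which the two rankings disagree.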